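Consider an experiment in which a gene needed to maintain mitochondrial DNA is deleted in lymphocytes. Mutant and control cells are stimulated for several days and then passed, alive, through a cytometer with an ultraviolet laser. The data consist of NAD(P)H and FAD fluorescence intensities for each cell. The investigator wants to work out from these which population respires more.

The defect was present throughout activation, so it could affect how much signal the cells built up.

Let N and F be median NAD(P)H and FAD intensities, and define R = F/(N+F). Sudden respiratory inhibition slows NADH oxidation, so N rises and R falls.

Now write N = N₀ + G, where N₀ is the resting signal and G is the gain on activation. Mouse B cells with impaired mitochondrial DNA replication can lack nearly all of G. With similar F, their ratio approaches F/(N₀+F), which exceeds the control value, F/(N₀+G+F), although they respire less.

Since R cannot rank respiration by itself, three measurements follow. First, estimate G from resting and activated cells of each genotype. Second, because glucose also feeds N, equilibrate aliquots with and without it for 45–60 minutes. Third, record a baseline, add about 10 µM oligomycin, and follow N to a plateau. Respiring cells accumulate NADH, so high R with little response suggests impairment.

Findings differ among laboratories, and this algebra guarantees no direction. Test yours against oxygen consumption.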